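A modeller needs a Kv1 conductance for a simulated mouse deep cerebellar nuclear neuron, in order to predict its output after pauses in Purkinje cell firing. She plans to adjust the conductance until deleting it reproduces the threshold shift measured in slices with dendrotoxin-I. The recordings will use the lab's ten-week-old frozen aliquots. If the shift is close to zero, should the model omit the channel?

To a first approximation, shift = k × f × g, where g is conductance, f the fraction blocked and k the model's sensitivity. Deleting the channel assumes f = 1, so the fit returns f × g, however many cells contribute.

Frozen dendrotoxin appears to weaken over weeks in this preparation, even when correctly prepared. That would lower f and obscure shifts normally averaging only 1.5 to 4 mV. Keep the channel for now, and fit it to shifts measured at matched interspike voltage with toxin dissolved within roughly four weeks.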